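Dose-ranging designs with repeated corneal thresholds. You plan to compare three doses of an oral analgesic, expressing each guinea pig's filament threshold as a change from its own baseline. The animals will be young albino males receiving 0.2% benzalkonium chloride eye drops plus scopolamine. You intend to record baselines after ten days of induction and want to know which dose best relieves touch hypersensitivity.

Move the baseline to day 21. Experience with this regimen is that day 10 corneas are swollen, sometimes ulcerated and almost numb, then turn hypersensitive by day 21 with dosing unchanged. Using each animal as its own reference cannot rescue a numb baseline, because even a helpful dose could appear to increase pain. Continue induction under veterinary monitoring, with humane endpoints agreed beforehand. Randomize once ulcers have largely healed and sensitivity exceeds that of saline controls. Treat on days 22 through 35, still inducing, and compare each dose with concurrent untreated model animals.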